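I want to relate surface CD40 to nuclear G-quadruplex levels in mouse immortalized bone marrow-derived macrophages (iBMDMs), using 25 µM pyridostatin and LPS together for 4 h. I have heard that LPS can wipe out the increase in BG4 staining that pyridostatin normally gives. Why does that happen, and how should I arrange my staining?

The cause is unknown, but the effect is clear in one immortalized mouse macrophage line: LPS given first or simultaneously abolishes the rise, although simultaneous treatment still suppresses cytokines. Perhaps brief stabilization halts transcription, removing the single-stranded DNA that quadruplexes need, or perhaps less ligand reaches nuclear DNA.

Stain vehicle, pyridostatin, LPS and combination samples in three independent experiments. Pyridostatin alone against vehicle establishes ligand activity, without showing that quadruplexes control CD40. Use that unstimulated pair as your stabilization evidence, and report the combination's staining beside CD40 even if it is flat.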